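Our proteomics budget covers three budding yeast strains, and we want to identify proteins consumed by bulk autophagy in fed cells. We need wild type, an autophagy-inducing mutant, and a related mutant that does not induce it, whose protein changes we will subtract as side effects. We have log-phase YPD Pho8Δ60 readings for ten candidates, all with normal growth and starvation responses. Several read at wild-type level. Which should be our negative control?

The subtraction works only if the control has no extra autophagy; otherwise it removes real substrates. Your readings cannot establish that.

Enzyme activated u hours ago has since been diluted by 2^(−u/D), where D is the doubling time. Integrating over past production at constant flux f gives

reading = background + fD/ln 2.

With D near 1.5 hours, a candidate running at one-tenth of the starvation rate displays only about 5% of a four-hour starvation increase. It could easily pass for wild type. Normal growth causes this compression, and barely dividing starved controls bypass it.

Choose after letting the signal build. Treat triplicate log-phase cultures of the candidates and wild type with 200 mM fresh hydroxyurea, ideally in synthetic medium. Assay activity per unit protein initially and after four and eight hours. Confirm slowed growth, an unchanged wild type, and continued TORC1 activity by phospho-Sch9 blot. Pick a candidate that remains flat.

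These values are not absolute fluxes, and only one Atg13 allele underpins the approach. Before committing, check by electron microscopy that your choice resembles wild type in an untreated pep4Δ background.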